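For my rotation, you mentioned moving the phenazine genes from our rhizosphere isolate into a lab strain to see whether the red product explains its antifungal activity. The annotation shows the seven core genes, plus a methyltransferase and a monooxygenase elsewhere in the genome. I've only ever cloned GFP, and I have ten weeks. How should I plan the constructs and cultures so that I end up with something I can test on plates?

I'd clone the methyltransferase first and feed the cells purchased phenazine-1-carboxylic acid (PCA), while building the core operon in parallel. If your genes resemble phzM and phzS, the core makes PCA, the methyltransferase makes reactive 5MPCA, which gives rise to red products, and the monooxygenase diverts that to blue pyocyanin. Feeding may give you something testable even if the big construct stalls.

- In weeks 1 to 3, check both enzymes by BLAST and confirm that your cloning is covered by the lab's biosafety approval. Put the methyltransferase, alone and with the monooxygenase, in an inducible vector. If the monooxygenase resembles P. aeruginosa phzS, also make a version frameshifted at the equivalent of nucleotide 998, since accumulating 5MPCA may need partly intact PhzS. That varies between labs and may not carry over to your genes, so compare yields. Amplify the roughly 7 kb core with a high-fidelity polymerase and GC enhancer, and Gibson assemble it into a compatible low-copy inducible vector. Get whole-plasmid sequencing.
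- In weeks 4 and 5, assemble E. coli strains carrying empty vectors, core alone, core plus methyltransferase, and all nine genes with the intact or frameshifted monooxygenase. Keep them uninduced until needed, since the products can be toxic. Induce lightly at an OD600 near 0.5 and grow at 30 °C with good aeration, keeping selection for yield. For feeding, start around 0.1 to 0.5 mM PCA. Check products by LC-MS against the isolate (5MPCA is m/z 239.0815), since color alone won't identify them.
- In weeks 6 to 8, run three independent plate assays, leaving two weeks for slippage.

Test live cells, because 5MPCA decays quickly and filtrates can give false negatives. Streak each strain on inducer-containing agar, let it grow for a day or two, then place a fungal plug 2 cm away and measure growth toward the streak. Include the original isolate and PCA alone, keep antibiotics only if the fungus and isolate tolerate them, and first find a medium both organisms grow on, as E. coli often struggles on acidic PDA. If you also try filtrate, 5 mM dithiothreitol added just before use can boost antibacterial activity, but the benefit against fungi is unknown, so titrate it and test it alone.

More inhibition from a confirmed 5MPCA producer than from the core alone implicates the methylated product or its derivatives. If E. coli produces poorly, try Pseudomonas putida KT2440 with a broad-host-range vector, rechecking by LC-MS. Showing that it explains the isolate's activity ultimately needs a methyltransferase knockout there, which makes a good follow-up.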